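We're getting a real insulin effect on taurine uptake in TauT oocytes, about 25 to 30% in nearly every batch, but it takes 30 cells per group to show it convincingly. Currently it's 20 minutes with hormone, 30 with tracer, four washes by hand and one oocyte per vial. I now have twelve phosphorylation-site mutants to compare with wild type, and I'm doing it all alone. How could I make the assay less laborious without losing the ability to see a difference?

Handle each group in a mesh-bottomed basket, moving it through hormone, tracer and four ice-cold washes together. Check once against hand washing with wild type and water controls.

In that pilot, also try replacing any KCl with NaCl during hormone and tracer, since even 2 mM K⁺ can blunt the oocyte's own insulin response. TauT may not benefit and basal uptake can shift, so give each buffer its own controls and compare absolute increments alongside ratios.

Then count six vials of five oocytes, dissolved in SDS, discarding damaged cells first. Pooling preserves the precision of the mean at a modest cost in power, but you still need all 30 cells unless the effect grows relative to the scatter.

Run three or four mutants per session alongside wild type, comparing insulin/control ratios and increments within each frog. Screen on two frogs, then confirm candidates on four or more. Expect to detect lost responses, as halved ones need roughly four times the replication.

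If cloning is easy, combine sites into three or four cluster mutants and dissect only those that still transport but lose the response.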